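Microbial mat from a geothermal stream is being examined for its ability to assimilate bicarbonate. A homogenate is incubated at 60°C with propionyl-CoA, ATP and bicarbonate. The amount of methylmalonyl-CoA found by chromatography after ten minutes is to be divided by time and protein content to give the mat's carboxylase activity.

That calculation mistakes surviving product for total product. Suppose thioester T forms at rate v and hydrolyzes with constant k. Then dT/dt = v − kT, giving T = v(1 − exp(−kt))/k. In hot homogenate k can be large, so T plateaus at a possibly undetectable v/k.

Without any downstream metabolism, the remainder, vt − T, accumulates as free methylmalonate. Therefore supply [¹³C]bicarbonate and look first for [¹³C]methylmalonate by GC-MS after silylation, subtracting natural isotope abundance. Require an increase dependent on ATP and propionyl-CoA, and check the assumed hydrolysis by spiking authentic thioester.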